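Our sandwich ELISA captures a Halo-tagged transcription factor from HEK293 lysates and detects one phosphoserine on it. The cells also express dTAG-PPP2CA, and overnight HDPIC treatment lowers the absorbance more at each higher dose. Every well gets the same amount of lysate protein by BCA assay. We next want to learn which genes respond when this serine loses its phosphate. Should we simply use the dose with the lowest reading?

Measure the total transcription factor in those same lysates first, and divide the phospho-signal by it. Chloroalkane bridges like HDPIC can deplete a Halo fusion without detectably dephosphorylating it. Your lowest reading might just mean the least target, which BCA cannot reveal. The mechanism is unsettled and not every target fails, so test your pairing.

1. Express the target with active dTAG-PPP2CA, the inactive H118Q version, or dTAG alone. Adjust transduction to match levels, as the mutant can express poorly.

2. Titrate the compound in each line. Run your ELISA beside one using a phosphorylation-independent detection antibody, keeping both in their linear ranges. After subtracting blanks, calculate abundance as total target/lysate protein and phosphorylation as phospho-signal/total target. Lambda phosphatase treatment provides a dephosphorylated reference and should leave the total reading unchanged.

3. Accept a lower ratio only when it needs both compound and active enzyme. Loss of total target in every line points to depletion by the compound.

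4. If you find depletion without dephosphorylation, replace the tags before replacing PPP2CA. That enzyme can fail on TFEB through a Halo bridge yet act rapidly through bromoTAG and dTAG joined by non-covalent BDPIC. Start at 100 nM for two hours, add 15- and 30-minute samples, and repeat the three-line titration. Do not assume that high doses will lose activity through a hook effect.

5. Verify the bridge by co-immunoprecipitation and by competition with a 10- to 100-fold excess of a non-degrading ligand for either tag. Wash out BDPIC and look for recovery, using TFEB's roughly one to four hours as a guide.

6. Repeat at endogenous expression, where the effect may shrink, and then measure transcription separately. Dephosphorylation and even nuclear entry need not produce much gene induction.

Choose a dose that lowers the ratio while preserving abundance.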